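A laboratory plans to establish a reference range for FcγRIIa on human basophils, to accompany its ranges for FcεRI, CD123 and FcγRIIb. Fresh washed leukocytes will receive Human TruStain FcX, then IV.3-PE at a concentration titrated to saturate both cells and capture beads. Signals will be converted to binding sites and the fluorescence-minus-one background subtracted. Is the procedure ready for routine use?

One might fear that an Fc block would mask an Fc receptor, but this particular product has been found to preserve specific detection.

The weak point is that counting demands saturation, and the target shares the cell with an abundant homologue. Antibodies that distinguish such pairs when dilute may bind both when concentrated. Because this is true antigen binding, neither generic blocking nor background subtraction removes it.

Here IV.3 can add part of the large FcγRIIb pool to the small FcγRIIa pool, setting the whole reference range too high. Diluting it would merely undercount IIa.

The procedure needs one more step, in every measurement tube. After the Fc block, with cells on ice in azide buffer, add unlabeled aglycosylated 2B6 (N297Q) at 10 µg/mL for about 15 minutes. Follow with IV.3 for about 20 minutes, with no wash between them. Since reports of the cross-reaction are inconsistent, verify it locally with unblocked comparisons, and also compare staining with and without the Fc block. Adding 2B6 should leave monocytes unchanged and B cells near background. If B cells stay positive, raise its concentration.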